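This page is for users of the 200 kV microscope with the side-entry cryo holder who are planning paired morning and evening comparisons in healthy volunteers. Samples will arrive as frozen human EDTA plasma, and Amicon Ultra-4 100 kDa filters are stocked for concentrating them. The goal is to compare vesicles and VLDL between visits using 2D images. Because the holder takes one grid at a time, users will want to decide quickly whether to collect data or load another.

1. Start from blood centrifuged twice (2500 × g, 15 minutes, 20°C) and plasma filtered at 800 nm, to remove cells and large debris.

2. Use size exclusion chromatography for both visits, because it clears the background. A 100 kDa wash leaves human plasma highly granular, with VLDL discernible but LDL indistinct. Our grounds for saying so are visual and fairly sparse.

3. Load 0.5 mL onto a 35 nm qEVoriginal Gen 2 column in DPBS. Once 2.9 mL has eluted, take four 0.4 mL fractions. Freeze grids from the second, which contains vesicles and VLDL together.

4. Leave LDL off the score sheet, since this column step is meant to remove it.

5. If a user brings an ultrafiltered grid, do not withdraw the holder merely because it is grainy and lacks distinct LDL. A replacement should be expected to look similar, and the grid still serves for detecting VLDL, although it may miss some particles.

6. Collect the paired data from each visit's second fraction at matching settings, so that morning and evening images are comparable.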